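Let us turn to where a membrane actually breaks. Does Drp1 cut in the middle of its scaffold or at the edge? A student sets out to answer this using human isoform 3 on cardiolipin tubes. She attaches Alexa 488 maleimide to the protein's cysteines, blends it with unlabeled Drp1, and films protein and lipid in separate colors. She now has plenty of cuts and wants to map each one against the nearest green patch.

Her map means something only if green marks working scaffolds. Yet this small dye can hurt Drp1 more than a whole GFP does. Conventional labeling practically erases lipid-stimulated GTPase activity. Unlabeled molecules carry on cutting, and she may end up measuring distances to bystanders.

What should she do? She should make the probe perform without help. First, she incubates it alone with tubes for ten minutes, washes, and checks that it stays bound. Second, she follows GTP hydrolysis by malachite green, with and without liposomes containing 25% cardiolipin. She divides the first rate by the second and rejects the probe if the answer is close to one. She also compares both rates with wild type, since a respectable ratio can conceal a slow enzyme.

Her alternatives have costs. BODIPY-FL iodoacetamide can preserve stimulation but risks aggregation, and GFP impairs either terminus. Labs disagree about which terminus to use, so check yours as she must. A C-terminal mEGFP fusion that passes can be mixed equally with unlabeled protein. Once that mixture cuts normally at matched radii, she can map the breaks.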